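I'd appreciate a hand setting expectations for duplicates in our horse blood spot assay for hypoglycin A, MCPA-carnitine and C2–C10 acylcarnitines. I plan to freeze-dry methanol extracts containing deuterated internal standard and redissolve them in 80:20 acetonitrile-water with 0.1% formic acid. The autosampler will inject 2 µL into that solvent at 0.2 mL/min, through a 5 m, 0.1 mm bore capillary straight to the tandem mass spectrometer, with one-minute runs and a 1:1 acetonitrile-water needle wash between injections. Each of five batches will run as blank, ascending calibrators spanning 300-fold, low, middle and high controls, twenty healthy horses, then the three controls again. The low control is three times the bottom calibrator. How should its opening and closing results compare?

Your two low controls have different neighbours, so carryover is worth sizing up. The opening one follows the top calibrator, which is 100 times more concentrated, while the closing one follows a healthy horse. Every 0.1% of carryover would therefore add about 10% to the opening result, and you would need around 0.15–0.2% to use up a typical 15–20% tolerance.

The capillary is unlikely to supply that. It holds about 39 µL and is swept in 12 seconds, so each run flushes it roughly five times. Diffusion across such a narrow bore keeps the plug compact, and there is no column to retain anything. The needle and valve are more plausible sites, but these small analytes dissolve well in both your wash and your acidified carrier, and your panel stops short of the sticky long-chain acylcarnitines. As a rough estimate, a sound, washed injector would carry over a few hundredths of a percent or less, adding at most a few percent to the low control.

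The other possibility is drift between the two injections. With about 35 samples at a minute each, a batch takes roughly half an hour, or a little over an hour in duplicate. That leaves little time for degradation in acidified acetonitrile, and the internal standard corrects for evaporation and much of any change in source response.

I would expect the opening and closing low controls to agree within ordinary assay precision, roughly 10–15%, with no meaningful directional difference across the five batches. Your sequence is reasonable as it stands. If you want to document carryover, a single blank after the top calibrator will do it, since your opening blank cannot show it.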